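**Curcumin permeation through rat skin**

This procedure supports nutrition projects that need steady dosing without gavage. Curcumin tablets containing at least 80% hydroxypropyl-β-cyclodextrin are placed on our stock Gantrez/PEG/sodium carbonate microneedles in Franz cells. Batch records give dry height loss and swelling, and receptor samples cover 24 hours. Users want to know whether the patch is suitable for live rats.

Permeation readings arise as the needles draw up fluid, the tablet dissolves, and curcumin diffuses through the gel. The same process floods the gel with cyclodextrin, which can make our stock needles break off in skin even when their batch records are faultless.

1. Prepare PVA/PVP arrays as first choice, because they withstand these tablets better. Combine 15% PVA (85–124 kDa), 10% PVP (58 kDa) and 1.5% citric acid in water, all by weight. Mould, dry and crosslink for three hours at 130 °C.
2. Give every candidate a full day in rat skin under the curcumin tablet. Little is known about how often tips detach, so each combination needs checking.
3. Add cells with glucose substituted for cyclodextrin, to expose damage caused by curing, swelling or peeling.
4. View skin and array under magnification before swabbing. Match plugs to shortened needles, since a stained tip could pass for curcumin.
5. Log 100 × tipless needles / starting needles for every cell, so that averages cannot hide failures.
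6. Drop gels that break only with cyclodextrin, and troubleshoot those that also break with glucose. Judge permeation last, because good delivery cannot excuse retained fragments.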